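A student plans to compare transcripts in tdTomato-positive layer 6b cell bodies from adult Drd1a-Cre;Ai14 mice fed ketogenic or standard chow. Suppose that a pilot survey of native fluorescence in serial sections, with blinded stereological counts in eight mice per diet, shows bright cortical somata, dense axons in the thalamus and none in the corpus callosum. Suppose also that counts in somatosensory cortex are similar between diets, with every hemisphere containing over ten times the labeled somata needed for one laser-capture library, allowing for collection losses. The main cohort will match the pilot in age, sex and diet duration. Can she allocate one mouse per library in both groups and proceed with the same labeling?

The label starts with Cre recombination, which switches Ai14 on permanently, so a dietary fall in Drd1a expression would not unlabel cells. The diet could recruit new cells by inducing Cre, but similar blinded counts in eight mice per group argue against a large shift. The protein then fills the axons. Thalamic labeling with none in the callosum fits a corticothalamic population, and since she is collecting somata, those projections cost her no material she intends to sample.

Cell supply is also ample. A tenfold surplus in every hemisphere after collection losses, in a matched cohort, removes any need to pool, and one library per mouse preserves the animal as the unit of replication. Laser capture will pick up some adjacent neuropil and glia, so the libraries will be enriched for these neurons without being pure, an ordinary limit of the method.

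What would have to go wrong for a mouse to fall short? Losses during collection are already in the estimate, so more than nine tenths of the remaining supply would have to disappear before even one hemisphere failed to fill a library. No pilot animal on either diet came near that, and the main cohort has the same age, sex and time on diet.

The remaining question is whether the empty callosum could mean that the label is too weak for her purpose. The survey cannot distinguish absent axons from axons too faint to see, which would matter if she were claiming that these neurons never cross the midline. Her population, though, is defined by tdTomato in the cell body, and that has been seen and counted directly. She would capture the same cells under either explanation, so further tracing could not alter the allocation.

The risk of too little material or of unequal labeling between diets looks low. She can go ahead with the same labeling and one mouse per library in both groups.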